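Fifty micromolar EdU labels new DNA nicely in ordinary yeast. Give that dose to a mutant missing the chromatin assembly factor CAF-1, and replication can slow to a crawl. We don't know why, but without the label its timing is roughly normal.

Now think of fly neurons, made visible by a genetic driver. In an affected line, their branches can look short in brain after brain, although other lines show those cell types at full length. Possibly the driver is toxic. In both cases, the means of seeing appears to contribute the defect.

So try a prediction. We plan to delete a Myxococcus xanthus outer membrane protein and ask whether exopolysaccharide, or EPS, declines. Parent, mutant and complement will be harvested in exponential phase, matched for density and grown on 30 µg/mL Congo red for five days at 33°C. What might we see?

Once more, something alive must put up with its label. Our dye stands where EdU and the driver stood, and, as with the yeast, a tolerant parent tells us little about the mutant. Congo red at this everyday concentration can inhibit cells with a defective envelope. We might therefore see a pale mutant spot with no fall in EPS production at all, simply because less has grown. Would the complement look normal? Yes, because it gets its resistance back. We'd have a persuasive figure and a wrong conclusion.

Before believing it, plate tenfold dilutions in triplicate, with and without dye, and ask whether the mutant loses a greater share of its colonies than the parent. Then use separate plates of calcofluor white at 50 µg/mL and trypan blue at 20 µg/mL. Claim reduced EPS only if the mutant grows comparably there and both stains are weaker.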